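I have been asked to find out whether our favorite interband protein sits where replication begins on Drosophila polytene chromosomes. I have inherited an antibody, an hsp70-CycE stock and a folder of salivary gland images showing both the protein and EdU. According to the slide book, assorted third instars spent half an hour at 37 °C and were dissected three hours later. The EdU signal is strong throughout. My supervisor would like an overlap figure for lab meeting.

Overlap only tells me about initiation if the labeled nuclei have just begun replicating. These probably haven't. A 37 °C shock delays and staggers entry, likely because transcription shuts down and restarts unevenly. By three hours, much of the EdU will mark forks far from where they started. I need fresh material pulsed at 35 °C, where entry takes only about 20 minutes.

1. I will collect larvae just short of pupation. Their natural endocycles are largely over, but the glands can replicate once more.
2. I will hold them at 35 °C for 30 minutes in a moist, ventilated tube, confined below the waterline.
3. They will recover at room temperature.
4. On the first run I will dissect at ten-minute intervals from 60 to 100 minutes after the pulse, alongside unshocked larvae of the same stage. I expect first entry near 70 minutes and essentially complete labeling near 90.
5. Glands will get 7–10 minutes in 4 µM EdU in PBS, followed by immediate fixation.
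6. I will score patterns as well as counting positives. The earliest nuclei have faint general signal, a few dozen bright sites in puffs and other open regions, and blank compact bands. Brighter paired stripes come next. Signal restricted to thick bands and the chromocenter suggests leftover natural replication, so I will exclude those nuclei.
7. I will adopt the earliest time giving early patterns in nearly all nuclei, add the antibody, and measure overlap against comparable open regions.

The pilot matters because the case for 35 °C is qualitative, its mechanism is untested, and these times apply to SuUR mutants raised at 18 °C. I should also check my loci in natural early S phases. Any follow-up on late replication will need unshocked larvae, since induced replication seems to stall midway and is hard to distinguish from natural replication beyond about three hours.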